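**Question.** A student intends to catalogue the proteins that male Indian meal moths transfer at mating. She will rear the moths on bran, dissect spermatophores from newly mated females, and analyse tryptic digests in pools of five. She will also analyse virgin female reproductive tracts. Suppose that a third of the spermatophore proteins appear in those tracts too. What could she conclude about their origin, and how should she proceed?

**Model answer.** The sample has been in contact with two possible sources, and origin is being judged by overlap with one of them. Overlap cannot distinguish material picked up from a source from material that both sources make independently.

The shared third could thus be female carry-over, proteins made by both sexes, or a mixture. Keeping them all may inflate the male catalogue, while deleting them may discard real male contributions. She can conclude only that females have these proteins too.

Better evidence would come from limiting contact in the first place. An interrupted mating need not yield an unfinished spermatophore: a male *Spodoptera exigua* parted from his mate after five minutes completes his outside her. The mechanism is unknown, so meal moths must be tested. She should gently separate pilot pairs at that time, keep the males alive, and compare the bulb, neck and filling of any product with natural specimens. If the males do not continue, immediate dissection remains the fallback.

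If they do, shared proteins that persist are probably male contributions, subject to a check against virgin male tracts. She should freeze promptly and search for semi-tryptic peptides, because in *S. exigua* at least one protein is cleaved even externally, evidently by a male protease.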